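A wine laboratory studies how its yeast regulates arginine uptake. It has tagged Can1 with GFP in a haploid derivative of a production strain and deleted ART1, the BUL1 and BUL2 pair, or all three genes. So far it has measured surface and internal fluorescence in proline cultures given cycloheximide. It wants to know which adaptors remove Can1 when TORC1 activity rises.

**Would internalisation in every mutant exclude these adaptors?**

No. Proline offers low starting TORC1 activity, but limited evidence from the Σ1278b background shows cycloheximide bypassing all three there.

**Which cultures should be added?**

Give cycloheximide to cells grown on ammonium without arginine, lysine or histidine, which could engage Art1. In Σ1278b, this response requires Bul1/2. Stimulate proline cultures with ammonium instead, deleting YPT6 to prevent recycling.

**Will wine yeast behave identically?**

It may not, because backgrounds differ. Pilot both nitrogen sources with the mutants, and report the requirements for each medium separately.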